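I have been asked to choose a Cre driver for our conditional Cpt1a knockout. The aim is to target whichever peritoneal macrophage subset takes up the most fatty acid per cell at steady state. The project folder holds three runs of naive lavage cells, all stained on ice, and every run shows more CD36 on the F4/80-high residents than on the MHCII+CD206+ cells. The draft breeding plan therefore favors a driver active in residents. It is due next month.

Months of breeding rest on a ranking for which nobody has measured uptake. Three matching runs only tell me that the stain is repeatable. I actually expect the dim, small cells to take up more, because cold CD36 and size both point the wrong way in this cavity. Twenty minutes at 37 °C is enough for MHCII-high cells to display extra CD36. Hidden intracellular receptor could explain that, but I should treat it as a hypothesis.

First, I will make a better prediction from fixed, permeabilized cells, stained for two hours at 4 °C with Fc block. Gating on MHCII together with CD206, I anticipate a catabolic profile, with higher CPT1A and SDHA. Residents should lean toward ACC1 and G6PD. Enzymes are only a guide, so I cannot stop there.

Second, I will search available RNA data for Cd36 and Pparg. If both side with the enzymes, the draft loses its rationale.

Third comes the deciding experiment. Each tube gets one million cells in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After 20 minutes at 37 °C, I will wash twice with cold BSA buffer, label for viability and surface markers, and go straight to the cytometer. Each mouse supplies one paired comparison.

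Fourth, I will warm one aliquot for those same 20 minutes, leave another on ice, and stain both for CD36. A warm-to-cold ratio above one, after background subtraction, would help explain our old plots. I need it per subset, or the residents will swamp the shift.

Fifth, I will check whether the stronger importers have higher mitochondrial potential with similar mass.

If uptake favors the MHCII+CD206+ cells, I will shortlist drivers for them and verify specificity with a reporter. The proposal will claim only steady-state peritoneal uptake. Oxidation needs its own assay, and a role for CD36 needs blockade or deletion.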